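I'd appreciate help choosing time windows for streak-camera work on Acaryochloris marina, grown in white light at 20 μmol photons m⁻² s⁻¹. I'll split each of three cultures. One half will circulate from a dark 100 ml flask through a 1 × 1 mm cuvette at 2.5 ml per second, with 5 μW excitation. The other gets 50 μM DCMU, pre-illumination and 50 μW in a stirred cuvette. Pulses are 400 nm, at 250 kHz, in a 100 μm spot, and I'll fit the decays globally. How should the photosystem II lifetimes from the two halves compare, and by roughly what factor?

I first want to know whether the laser closes centres in the half meant to stay open. The flow speed is 2.5 m/s, so a cell crosses the spot in 40 µs and sees about ten pulses. Each 20 pJ pulse delivers roughly 5 × 10¹¹ photons per cm². With a generous photosystem II cross-section of 10⁻¹⁴ cm², only about 5% of centres are excited per pass. The flask turns over in 40 seconds, and most cells miss the beam on each circuit, so recovery is ample.

Next I consider what else the closing treatment does. DCMU blocks the QB site in this chlorophyll d organism as it does elsewhere, and its solvent should be harmless at around 0.1%. At 50 µW, I estimate at most a few excitations per hundred centres per pulse, enough to maintain closure with little singlet annihilation. Blue light could induce quenching or damage, but stirring spreads the small dose through the sample. Darkness and illuminated DCMU treatment can also favour different antenna states, though I'd expect that to shift amplitudes modestly rather than erase a severalfold lifetime difference.

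Finally, 400 nm also excites photosystem I, whose decay of tens of picoseconds barely responds to these treatments. It would dilute the contrast in a whole-cell average, but global fitting should largely separate it. Any phycobiliprotein emission lies well to the blue of the chlorophyll d band near 725 nm.

I therefore expect the DCMU half to have a mean photosystem II lifetime roughly three to five times longer, with rough values of 200–350 ps when open and 0.8–1.5 ns when closed, each multiexponential. I'd use about 150 ps to resolve the fast components, about 800 ps for the open decay, and at least 2 ns for the closed decay, modelling the back-sweep if the camera runs in synchroscan mode.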